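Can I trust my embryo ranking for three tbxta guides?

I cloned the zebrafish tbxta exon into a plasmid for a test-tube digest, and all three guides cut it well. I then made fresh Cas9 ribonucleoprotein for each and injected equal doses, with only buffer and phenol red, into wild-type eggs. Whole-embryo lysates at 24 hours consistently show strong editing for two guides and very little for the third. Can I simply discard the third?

Best answer: Yes. Whole-embryo lysis can hide indels when the target is on a plasmid injected into the embryo, because cytoplasmic copies probably stay unedited. That is when you would purify nuclei through sucrose and roughly double the ribonucleoprotein dose. Your plasmid was used only in the tube, so the embryo PCR reads the fish's own chromosomes, and ordinary lysate measures those properly. The disagreement is unsurprising, since test-tube cutting is a weak predictor of editing in embryos. Keep your protocol and proceed with the two active guides.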